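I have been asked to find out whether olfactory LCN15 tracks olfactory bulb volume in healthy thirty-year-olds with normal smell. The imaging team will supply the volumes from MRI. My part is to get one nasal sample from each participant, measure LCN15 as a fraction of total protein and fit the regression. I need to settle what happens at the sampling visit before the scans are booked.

The LCN15 fraction depends heavily on how the sample is taken. In people like these, it is roughly tenfold higher in a head-down saline wash than in a cleft sponge. I would have liked the sponge's anatomical precision to match the MRI, but good placement and plentiful protein do not tell me how much gland secretion I have. If many samples fell under the ELISA's range, my regression would have little to work with.

So I will have participants face down, knees bent, foreheads on the floor, while 1 mL of 37 °C saline sits in one nostril for 1 minute. I will collect it on standing, freeze it in liquid nitrogen and bank it at −80 °C. The ELISA gets samples adjusted to 2.5 µg/mL total protein.

My predictor will be LCN15 divided by total protein, which cancels the saline but still responds to protein from elsewhere. An older cohort would need its own comparison of wash and sponge. For this one, I am adding the wash to every scan appointment.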